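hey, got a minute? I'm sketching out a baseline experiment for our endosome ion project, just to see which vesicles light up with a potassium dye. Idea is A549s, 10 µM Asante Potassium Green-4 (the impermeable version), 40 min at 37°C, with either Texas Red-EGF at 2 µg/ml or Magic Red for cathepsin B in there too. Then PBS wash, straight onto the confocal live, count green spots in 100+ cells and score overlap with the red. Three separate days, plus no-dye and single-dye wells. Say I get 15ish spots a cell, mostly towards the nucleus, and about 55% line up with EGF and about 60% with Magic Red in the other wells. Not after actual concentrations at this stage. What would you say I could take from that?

I'd read that as the dye being endocytosed and lighting up EGF-carrying endosomes and cathepsin-active late endosomes or lysosomes, which fits the perinuclear position. Lysosomal autofluorescence or red bleeding into green could fake that overlap, but your no-dye and single-dye wells will reveal both at matched settings. Brightness also depends on how much dye a vesicle collects, which would matter for ranking potassium levels, but you're only asking which ones light up. So with clean controls, your reading holds: about 15 detectable vesicles per cell, with a bit over half overlapping each marker. Those percentages needn't sum to 100, since some EGF will have reached cathepsin-active compartments by 40 minutes.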